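When primary blood vessel cells barely express a plasmid, it is easy to conclude that they need more DNA. Yet extra DNA helps unreliably. The cells are probably defending themselves against it, and temporarily blocking their alarm signalling raises expression severalfold.

Likewise, a weak signal between a regulatory protein and ribosomes may suggest that they seldom meet. But harsh treatment with the ribosome-stalling drug meant to preserve their association can diminish it, probably through cellular stress. Both low readings may reflect a reaction to the method.

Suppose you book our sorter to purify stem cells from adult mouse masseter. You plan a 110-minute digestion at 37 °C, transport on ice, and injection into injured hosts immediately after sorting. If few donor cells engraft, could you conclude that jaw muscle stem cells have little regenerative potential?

Your cells would also have had time to react to their preparation. Digestion stands where the foreign DNA or the drug stood, and engraftment is the reading pushed down. You could not separate low natural potential from potential lost on the way to us.

Digestion activates p38 and JNK in muscle stem cells, compromising survival and engraftment even with immediate injection, and later chilling doesn't undo it. Before drawing conclusions, isolate with 10 µM SB202190 and 2.5 µM SP600125. Use one-tenth strength for harvest and washes, and full strength everywhere else, including the collection tubes you bring us. Stop digestion at about 40 minutes, having moved the first released cells to ice at 20.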